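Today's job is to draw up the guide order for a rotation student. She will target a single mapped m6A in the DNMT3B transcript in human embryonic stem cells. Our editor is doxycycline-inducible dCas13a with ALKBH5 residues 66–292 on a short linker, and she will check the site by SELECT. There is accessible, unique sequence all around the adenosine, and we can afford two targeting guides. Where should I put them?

My instinct is to keep the adenosine unpaired, since ALKBH5 favours single-stranded RNA. With this fusion, that could waste both guides. Spacers covering an m6A can lower its methylation where those alongside it fail. The direct evidence comes from SOX2 in these cells, and support on other transcripts is indirect, so she will have to confirm it on DNMT3B.

Would a tiny gap be a safe compromise? Even 3 nt can fail, though evidence for that sharp a limit is thin. I would rather spend both guides on the base itself. The best position within the spacer is still open, so I will vary that.

She will induce for 48 hours and normalise SELECT product to DNMT3B RNA, with more product indicating less methylation. She needs uninduced cells, our non-targeting guide and each spacer with inactive H204A. Any change shared by H204A won't count as demethylation.

I am ordering two 28-nt spacers, complementary to −14 to +13 and −11 to +16, with the adenosine at 0.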